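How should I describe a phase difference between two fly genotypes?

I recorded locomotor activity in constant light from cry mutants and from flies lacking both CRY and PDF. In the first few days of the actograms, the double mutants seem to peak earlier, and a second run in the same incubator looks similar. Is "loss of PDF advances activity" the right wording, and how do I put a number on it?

Actograms like yours arise from genotype and brightness acting together. Both stocks still see light, but only the double mutant's phase moves much with intensity, enough that an early peak can become a late one under dimmer lamps. Rerunning the same conditions cannot expose that.

Record both genotypes at about 30, 300 and 1,000 lux. Take day-two cosine peaks, before rhythmicity decays, and calculate the mutant-minus-control difference in circular means, wrapped to ±12 hours. Write "advances" only if it is reproducibly negative everywhere. Meanwhile, write "peaked earlier" with your measured lux, noting that dimmer light may reverse it.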